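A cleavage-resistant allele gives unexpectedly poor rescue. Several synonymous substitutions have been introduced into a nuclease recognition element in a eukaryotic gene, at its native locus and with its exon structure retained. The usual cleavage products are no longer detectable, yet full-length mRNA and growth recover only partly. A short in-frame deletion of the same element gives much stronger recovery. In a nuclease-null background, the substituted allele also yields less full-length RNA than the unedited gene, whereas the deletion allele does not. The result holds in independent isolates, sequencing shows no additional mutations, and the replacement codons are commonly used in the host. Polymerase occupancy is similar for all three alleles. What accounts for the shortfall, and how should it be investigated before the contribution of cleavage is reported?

My best bet is that the substitutions created or activated a cryptic splice site, most likely an acceptor, diverting some transcripts into an unstable product. Keeping the annotated exons does not guarantee the same splicing. The deficit in the nuclease-null shows a defect independent of that enzyme, while similar polymerase occupancy and common codons argue against reduced transcription and poor codon optimality. The next candidates are a new polyadenylation site, then a destabilizing protein-binding site or fold.

First, compare the three sequences for gained splice donors, acceptors, branchpoints, splicing enhancers and polyadenylation signals. Look especially for a new CAG or TAG after a pyrimidine-rich tract, downstream of a branchpoint and a native or cryptic donor. Then examine RNA from all three alleles with nonsense-mediated decay and the nuclear exosome disabled separately (UPF1 and RRP6 deletion or depletion), since the diverted product may otherwise be invisible. Run northerns with 5′ and 3′ probes, and sequence RT-PCR products spanning the whole transcript, including no-RT controls.

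A shorter RNA carrying both ends and a new junction indicates splicing. One carrying only the 5′ end suggests early polyadenylation, which 3′ RACE will map. If neither appears, measure half-lives by metabolic labeling in the nuclease-null, and use long-read sequencing to look for missed isoforms.

To establish cause, revert the suspect substitution or silently disable the partner donor outside the element. Disable it in all three alleles, because this also removes any native splicing from that donor and may alter nuclear retention. If added splicing is responsible, the substitution and deletion alleles should now match in full-length RNA and growth while cleavage stays blocked. If the protein needs that intron removed, rely on reversion. Whatever the mechanism, build two or three differently recoded alleles that avoid new splice signals and confirm their resistance with an in vitro cleavage assay, because absent fragments in cells do not prove it. Keep those that add no junctions and match the unedited gene in the nuclease-null.

Report the contribution of cleavage from these clean alleles, measured with and without the nuclease in at least three biological replicates. If the phenotype involves stress, test several doses and times, since the balance between decay routes can shift. The deletion is your best interim estimate, provided it adds no junctions and the missing residues do not alter protein stability or activity. The current substituted allele combines loss of cleavage with a second defect, so its weak rescue probably understates how much cleavage matters.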